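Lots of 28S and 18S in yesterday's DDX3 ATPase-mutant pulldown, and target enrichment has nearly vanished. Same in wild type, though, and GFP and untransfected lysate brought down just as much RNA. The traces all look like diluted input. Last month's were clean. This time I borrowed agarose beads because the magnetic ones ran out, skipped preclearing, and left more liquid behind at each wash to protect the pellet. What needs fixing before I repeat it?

Fix the washing first. Untransfected lysate gives the same RNA and everything resembles input, so this is almost certainly lysate carryover, perhaps with ribosomes sticking to the agarose. Leaving 200 µl rather than 20 µl through three 1 ml washes retains hundreds of times more lysate.

The simplest repair is to return to magnetic beads and last month's protocol. If you can't wait, clarify the lysate at 16,000 g for 10 to 15 minutes and preclear on plain agarose for 30 to 60 minutes at 4 °C. After the IP, wash five times with 1 ml of your usual buffer, spinning at about 1,000 g. Remove the residue with a gel-loading tip, or use empty spin columns, which drain fully without losing beads. Move to a fresh tube for the last wash.

Test untransfected and wild-type lysate first. You want very little control RNA and restored enrichment of a known target by qPCR. Blot for bait too, to confirm the borrowed beads capture it. If background persists, block the beads with RNase-free BSA and try 300 mM NaCl in two washes, and failing that, wait for the magnetic ones.

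I wouldn't sequence yesterday's samples. Some rRNA in a clean DDX3 pulldown is normal, since it associates with small ribosomal subunits, so judge the repeat against your controls.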